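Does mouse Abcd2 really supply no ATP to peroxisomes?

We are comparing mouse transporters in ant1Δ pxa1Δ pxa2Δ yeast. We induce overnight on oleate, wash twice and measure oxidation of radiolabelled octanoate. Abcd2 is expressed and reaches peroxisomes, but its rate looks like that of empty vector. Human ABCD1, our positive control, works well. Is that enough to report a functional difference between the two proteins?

The detail that stands out is the oleate in your overnight culture. Yeast turns it into oleoyl-CoA, a good ABCD2 substrate that apparently competes with ATP. Washing does not cure this. ABCD1 prefers longer chains, so it can work in a medium that masks your protein.

Regrow all strains overnight at 28°C on 2% ethanol, with no oleate or Tween 80, which is an oleate ester. Use a promoter that works without oleate, such as CTA1. The cells will retain enough β-oxidation for your assay. Calculate (labelled CO₂ + acid-soluble products) / (time × cell number) and compare with ethanol-grown empty vector.

Competition is inferred from intact cells, and the mouse protein may differ from the human one. Check by adding oleate to parallel ethanol cultures, where the gain over empty vector should shrink. Since octanoate activation also requires CoA, confirm any gain with a peroxisome-targeted ATeam ATP sensor. For now, your negative result does not show that Abcd2 cannot supply ATP.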